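How much can a band's position tell me? I've been reading that guanine-rich DNA folded from a single strand can crawl through a gel beside assemblies of several strands, because its loops affect mobility. Calling every slow band a multimer overcounts strands.

Likewise, DNA repair assays score restored cutting by the enzyme PstI. But PstI can nick one strand of unrepaired DNA, and a repair nuclease the other, giving the very fragments that signify success. Both readouts merge different molecules.

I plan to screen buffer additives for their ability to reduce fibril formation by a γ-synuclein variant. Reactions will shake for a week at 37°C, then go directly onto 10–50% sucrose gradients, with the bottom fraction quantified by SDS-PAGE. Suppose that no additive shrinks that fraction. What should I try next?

My score also rests on distance travelled, which can't register an exchange between species that travel together. The bottom fraction is my slow band. An additive that replaced fibrils with dense oligomers could be discarded as inactive.

The repair assay permits subtracting a control, but I need a physical separation. Dense synuclein oligomers can accompany fibrils into 50% sucrose while remaining soluble after 30 minutes at 100,000g in plain buffer. That rests mainly on one variant, so I'll test mine. I'll give each reaction that spin and calculate fibrils as total minus soluble protein. Then I'll run the supernatant on the gradient, 113,000g for four hours, counting everything below the monomer control's zone as oligomer.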